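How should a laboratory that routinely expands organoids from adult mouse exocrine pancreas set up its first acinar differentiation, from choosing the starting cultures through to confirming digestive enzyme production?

Start with passage 1 to 3 organoids from three mice, preferably derived from isolated acini, since established ductal lines convert poorly. There is no universal recipe, so make the first run a small comparison.

Seed fragments in 25 µL growth factor reduced Matrigel domes and expand for two or three days. Keep one group in expansion medium. Wash the rest into Advanced DMEM/F12 with B27 and 1 mM nicotinamide, without EGF, FGF10, R-spondin or Noggin. Compare this base alone, base with 10 µM dexamethasone, 0.2 µM picropodophyllin (an IGF1R inhibitor) and 10 µM DAPT, and that combination with 3 µM CHIR99021. DAPT blocks ductal Notch signaling, and CHIR tests whether Wnt activity helps. Give dexamethasone and picropodophyllin for days 0 to 4 only, since they start redifferentiation but can hinder maturation. Treat these doses and timings as starting points, match DMSO, and feed every two days.

At days 0, 4, 8 and 12, measure Ptf1a, Bhlha15, Cpa1, Amy2, Krt19 and Mki67 by qPCR. Choose conditions by Cpa1 and Amy2, as Krt19 and Mki67 can fall without maturation. Include fresh acini, lysed immediately in TRIzol, because fold changes from almost nothing can flatter the result.

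Confirm protein by staining for amylase and CPA1, counting positive cells and looking for apical granules. Expect partial conversion. Then measure amylase activity in lysates, and its release after 30 minutes with or without 100 pM cerulein in serum-free buffer, checking LDH to exclude leakage.

If cultures die, taper the growth factors. If they stay healthy but ductal, rederive from fresh acini before adding more compounds.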